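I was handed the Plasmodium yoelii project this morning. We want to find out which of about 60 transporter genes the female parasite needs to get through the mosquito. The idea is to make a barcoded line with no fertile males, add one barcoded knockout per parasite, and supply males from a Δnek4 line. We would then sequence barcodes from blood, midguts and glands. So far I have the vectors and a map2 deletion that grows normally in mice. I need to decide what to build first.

I should build a barcoded Δhap2 line and follow a pilot cross all the way to the glands before committing the library. The map2 deletion is tempting, but healthy blood growth tells me nothing about its behavior after fertilization. In P. berghei crosses to Δnek4, the Δmap2 barcode tends to sit at half in blood, then sag and scatter in oocysts and sporozoites. That rests on little evidence and may not carry over to P. yoelii, so Δhap2 has to earn its place here too.

For each replicate at each stage, I'll divide background reads by the sum of background and target reads. Two barcodes per mutant should give me 50%. If mosquito samples drop below that or spread much more than my blood samples, I need another donor. Otherwise I could blame a transporter for trouble that depends on the background.

Once a line passes, I'll run two pools of about 30, comparing target-only frequencies with the blood fed. I won't call unchanged genes dispensable, because the father's intact copy can rescue them.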